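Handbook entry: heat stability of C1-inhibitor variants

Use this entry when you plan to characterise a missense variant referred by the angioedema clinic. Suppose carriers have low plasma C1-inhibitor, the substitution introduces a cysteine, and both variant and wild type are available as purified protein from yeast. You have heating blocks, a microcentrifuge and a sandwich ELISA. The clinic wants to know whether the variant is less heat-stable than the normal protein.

1. Prepare each protein at 250 μg/ml in phosphate-buffered saline with 0.1% polyethylene glycol, both with and without 30% Ficoll. This step matters most. Yeast-expressed Arg378Cys C1-inhibitor matches wild type in dilute buffer but is less heat-stable in Ficoll, and another cysteine variant may do likewise. Doubling the tubes costs little beside wrongly dismissing a clinically suspect variant.

2. Heat aliquots of all four mixtures for two hours across a range of temperatures. Hold an aliquot of each at 4 °C, so that every curve has a reference in its own medium.

3. Try bringing all tubes to the same Ficoll concentration and volume after heating. Ficoll slows sedimentation and may affect the ELISA, either of which could distort the comparison.

4. Spin at 10,000 × g for 20 minutes to remove insoluble protein, and assay the supernatants. Divide each antigen concentration by that of its cold reference, and plot the fraction against temperature.

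5. Compare variant with wild type within each medium. Record a match in buffer as applying to that buffer only, because stability and aggregation depend on the medium.

6. If the curves separate only in Ficoll, confirm the gap by native PAGE, which relies on neither pelleting nor the ELISA.

7. Before naming a cause, repeat with dextran and with sucrose, and look for cross-linking on a non-reducing gel. Ficoll may mimic intracellular crowding, but it or its trace oxidants might instead promote cross-links through the new cysteine. A gap in dextran but not sucrose supports crowding. One confined to Ficoll or shared with sucrose points to a solute effect. Neither establishes that the gap matters in cells.

8. If Ficoll reveals a gap, keep both media in later experiments. If the proteins match in both, do not report the variant as harmless. Use buffer for routine work, and move on to activity and secretion assays at 37 °C.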